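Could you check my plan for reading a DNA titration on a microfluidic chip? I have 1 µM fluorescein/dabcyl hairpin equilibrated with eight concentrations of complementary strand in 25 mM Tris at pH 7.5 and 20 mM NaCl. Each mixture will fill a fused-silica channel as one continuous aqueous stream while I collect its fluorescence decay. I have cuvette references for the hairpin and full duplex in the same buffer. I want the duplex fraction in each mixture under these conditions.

A hasty answer would tell you to add salt, and you could end up with duplex fractions for conditions you never meant to study. Starting at 150 mM NaCl is advice for water-in-oil droplets in perfluorodecalin/perfluorooctanol, where low salt can distort a hairpin's decay and the interface is implicated. Your channel contains a single aqueous phase with no oil interface. Keep your 20 mM buffer and use the ordinary two-state analysis.

1. Record the instrument response on the chip setup, and collect a background with buffer alone. Work at the temperature used for your references.

2. Run the hairpin alone and the full duplex as your end points. As with any change of instrument, confirm that they reproduce the reference decays within your usual repeatability.

3. Describe each reference by its lifetimes and amplitudes, and normalise its amplitudes to a total of one. Call the hairpin curve F_start and the duplex curve F_product.

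4. Introduce the mixtures from lowest to highest complement concentration, flushing thoroughly with each before acquisition. Keep the optical settings constant and the count rate low enough to avoid photon pile-up.

5. Fit every decay with F = (1−α)F_start + αF_product, convolved with the instrument response. Allow for background and an overall intensity scale, but leave the reference shapes fixed. The fitted α estimates the fraction of hairpin in duplex form.

6. Inspect the residuals. If they scatter randomly, the two references describe the data adequately and you need no additional component.

7. Plot α against complement concentration, and repeat a few mixtures to estimate the uncertainty. Your samples are already equilibrated, so there is no need to convert channel position into time.

Report the fractions together with the buffer and temperature, since both affect hybridisation.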